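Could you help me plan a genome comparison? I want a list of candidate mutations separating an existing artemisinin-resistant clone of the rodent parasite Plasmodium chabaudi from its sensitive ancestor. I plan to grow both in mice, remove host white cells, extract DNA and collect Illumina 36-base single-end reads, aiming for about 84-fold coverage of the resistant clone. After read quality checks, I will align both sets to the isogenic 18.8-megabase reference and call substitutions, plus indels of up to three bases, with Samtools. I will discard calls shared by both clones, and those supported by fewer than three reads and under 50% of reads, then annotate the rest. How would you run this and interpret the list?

Let's start with how much signal we expect. Two closely related clones probably differ by a handful to a few dozen real mutations, so even rare errors across 18.8 megabases can rival them. At 84-fold coverage, random miscalls hardly matter in unique sequence, but systematic errors recur.

Our main worry is indels. This genome is very AT-rich and full of homopolymers and short repeats, where amplification slips and a 36-base unpaired read barely anchors a gap. Roughly one surviving error per megabase would give us about twenty false candidates, which is quite plausible. Subtracting the ancestor removes only errors called in both clones, and borderline calls often appear in just one. Likewise, thin ancestral coverage can make a shared variant look new.

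Our filter won't rescue us. As worded, it discards only calls failing both tests, so a call with two of two reads, or twenty of eighty, survives. A haploid clone should show nearly unanimous support.

So we sequence both clones deeply, use gapped alignment, remove duplicates and call them jointly as haploid. We prioritise sites with roughly ten or more uniquely mapped reads, both strands represented, at least 80–90% agreement and a clearly reference ancestor. We flag repeats and subtelomeric families as unreliable. We should expect a short, credible set of substitutions alongside weaker calls, with many, probably most, of the indels being artefacts. We Sanger-sequence candidates in both clones before counting them as acquired, and use linkage or allele replacement to distinguish resistance mutations from passengers.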